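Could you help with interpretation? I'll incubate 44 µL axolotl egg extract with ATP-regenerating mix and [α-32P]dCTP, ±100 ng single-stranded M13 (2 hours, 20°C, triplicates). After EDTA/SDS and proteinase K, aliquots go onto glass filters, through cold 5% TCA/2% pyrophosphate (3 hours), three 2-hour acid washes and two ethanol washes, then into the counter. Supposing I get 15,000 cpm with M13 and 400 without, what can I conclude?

Cold TCA precipitates DNA chains onto glass fibre while unincorporated dCTP stays soluble, and pyrophosphate reduces nonspecific sticking of the nucleotide. Because the label is in the α phosphate, it enters the backbone when a polymerase adds dCMP. Egg extracts are rich in replication enzymes and can prime single-stranded circles themselves.

Could the counts simply be trapped free label? Both sets of filters receive the same extract, radioactivity and lengthy washes, and 100 ng of M13 adds negligible bulk to the precipitate. Trapping, together with any synthesis on endogenous DNA, is therefore already represented in the 400 cpm and cannot reasonably explain the other 14,600.

With agreeing triplicates, this roughly 38-fold increase shows that your extract carries out M13-dependent DNA synthesis, as expected for making the complementary strand on a single-stranded template. To express it as an amount, divide the net counts by the dCTP specific activity, allowing for the extract's own dCTP pool, and scale from the aliquot to the whole reaction.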